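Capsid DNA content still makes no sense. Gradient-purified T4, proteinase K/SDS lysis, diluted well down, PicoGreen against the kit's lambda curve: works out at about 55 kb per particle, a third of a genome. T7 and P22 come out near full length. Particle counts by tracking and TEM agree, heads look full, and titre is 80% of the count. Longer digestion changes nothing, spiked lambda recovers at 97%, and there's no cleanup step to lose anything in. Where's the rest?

The rest is almost certainly in the tube, giving too little fluorescence. T4 DNA contains glucosylated hydroxymethylcytosine, and my best bet is that this lowers PicoGreen's response relative to lambda. With 80% of particles infectious, most must hold a full genome. Your spike excludes interference from the lysate, but cannot show that the two DNAs stain equally.

- To test this, purify DNA from the same phage stock, quantify it and lambda by A260, and run both dilution series in PicoGreen. A T4 slope around a third of lambda's accounts for your deficit.
- If so, recalculate against the T4 curve, allowing about 10% extra mass per base pair for the modifications. Expect roughly 170 kb, or 0.2 fg, per particle. Any purchased standard must be fully modified, so avoid cytosine-containing T4 GT7 DNA.
- If the slopes match, the remaining candidate is DNA staying condensed or trapped, although longer digestion doing nothing makes that unlikely. Lyse in 20 mM EDTA, 0.5% SDS and 100 µg/mL proteinase K at 56 °C for an hour, then give it 15 minutes at 65 °C.

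For a check independent of staining, run probe-based ddPCR on well-diluted, unboiled lysate with the proteinase inhibited. You should get about one copy per particle.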